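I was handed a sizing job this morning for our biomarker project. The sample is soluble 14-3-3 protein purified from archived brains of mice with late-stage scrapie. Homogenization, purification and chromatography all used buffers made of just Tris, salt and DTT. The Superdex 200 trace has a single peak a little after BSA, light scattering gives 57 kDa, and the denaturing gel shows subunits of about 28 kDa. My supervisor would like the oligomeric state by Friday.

A peak near BSA from scrapie brain makes me pause. Detergent-treated prions can appear there in plain running buffer despite being far larger, apparently because they cling to the resin until the sample's micelles release them. The micelles can supply most of the scattering too.

If that were my sample, I would need sedimentation against standards before naming a size. Protease-resistant particles from late disease are mostly hundreds of kilodaltons to megadaltons, while small oligomers can predominate early on or after amplification in vitro. Labs disagree enough that each such preparation should be checked.

But these buffers held only Tris, salt and DTT. My protein is soluble and has never been in detergent, so no micelle band is following it down the column or passing through the detector. I have no reason to book the ultracentrifuge.

I will fit log mass against elution volume for the standards, read off the peak, and compare that with the scattering value. Dividing 57 by 28 gives about two, as expected for 14-3-3. I will report a dimer.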